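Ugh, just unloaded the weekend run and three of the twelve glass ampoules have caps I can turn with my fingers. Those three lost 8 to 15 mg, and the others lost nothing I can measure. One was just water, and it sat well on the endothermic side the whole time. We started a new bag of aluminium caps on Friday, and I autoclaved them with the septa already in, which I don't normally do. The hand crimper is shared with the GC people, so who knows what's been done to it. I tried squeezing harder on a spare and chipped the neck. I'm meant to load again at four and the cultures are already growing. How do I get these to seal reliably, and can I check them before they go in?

My best bet is that the crimper has been adjusted for the GC vials. Those three leaked, and evaporation explains both the lost mass and the endothermic water trace, so discard their data. Don't squeeze harder, as the setting should determine the crimp.

Check that the crimper is the right size and its jaws are clean and undamaged. Then adjust the stop screw or jaw height in small steps on spare ampoules, holding it square with the ampoule flat on the bench. You want the skirt tucked evenly under the lip, the septum nearly flat and a cap you can't turn. Mark that setting.

The next suspects are the autoclaving, which can deform septa inside their caps, and the new bag, which may have a different skirt depth. To separate them, crimp three each of autoclaved new caps, untreated new caps and old caps if any remain. If all types are loose, it's the crimper. If only the autoclaved ones are, return to your usual sterilisation, and if only the new bag fails, use old stock or readjust for it. For today, I'd go back to your usual preparation regardless.

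Before loading, twist every cap and inspect the neck for chips. To prove the method, crimp a few water-filled spares and submerge them in water at about 60 °C for a couple of minutes. A continuing stream of bubbles means a leak. Keep the cultures out of that test, and weigh them before and after the run instead, since a weekend loss of 8 to 15 mg is only about 0.1 to 0.2 mg an hour, too little for a quick check.

Include a water blank, and look for a persistent endothermic offset after the first hour or two. If the spares still fail by three, borrow another crimper, and dilute the cultures into fresh warm medium so they are at the right stage when you're ready.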